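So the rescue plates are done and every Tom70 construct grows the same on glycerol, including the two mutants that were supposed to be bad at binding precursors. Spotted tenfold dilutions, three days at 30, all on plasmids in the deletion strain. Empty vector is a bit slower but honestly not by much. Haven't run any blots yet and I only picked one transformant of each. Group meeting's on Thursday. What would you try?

I'd repeat the spots at 37 °C. With empty vector growing almost as well as wild type, your assay has too little range to reveal a partial defect, so these plates don't yet tell you whether the mutants work. A mild tom70 deletion phenotype at 30 °C is normal.

1. Today, start cultures and spot as soon as they reach log phase. Use fivefold dilutions from OD600 0.5 on selective glycerol and glucose at 30 and 37 °C. Photograph daily, since slow strains catch up. Patch three more transformants each for the repeat.
2. Before Thursday, blot for Tom70 with a loading control and a wild-type strain. Overexpression can mask weak binding, especially from a 2-micron plasmid or strong promoter. If levels are high, move to CEN with the native promoter.
3. If empty vector still grows well, move to a tom70 tom71 double deletion, because the paralogue provides partial cover.
4. If the controls separate but the mutants still rescue, compare import of the ADP/ATP carrier into isolated mitochondria over short times, with Su9-DHFR as a largely Tom70-independent control. Binding defects need not limit growth.

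For Thursday, show the current plates as preliminary, with one transformant each and a weak control window, and add the blot. The 37 °C glycerol plates may need four or five days, so bring whatever photographs you have.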